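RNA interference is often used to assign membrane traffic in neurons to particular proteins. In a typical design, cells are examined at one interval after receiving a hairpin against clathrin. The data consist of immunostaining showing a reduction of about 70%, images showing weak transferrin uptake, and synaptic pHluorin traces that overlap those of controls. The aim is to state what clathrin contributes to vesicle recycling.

A 70% reduction leaves nearly a third of the clathrin, which can be ample for synaptic vesicle retrieval. Transferrin uptake is more sensitive, so its failure does not validate a negative result at the synapse. Retrieval tends to hold up with a quarter remaining and fail steeply near an eighth, at physiological as well as room temperature.

The design therefore needs a graded series extending to about 90% loss or beyond, sampled daily from the present level onward. For each sample, divide background-subtracted staining in treated cells by that in untransfected neighbors. Measure transferrin uptake in parallel with the initial decay slope of pHluorin traces scaled as (F − baseline)/(peak − baseline). Graph both against the fraction of protein remaining.

Support any block with rescue by hairpin-resistant clathrin, unchanged levels of other endocytic proteins, and quenching by external acid. If no block appears, the claim extends only to the lowest level reached. The literature is divided, and the threshold should be checked in each new culture system.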